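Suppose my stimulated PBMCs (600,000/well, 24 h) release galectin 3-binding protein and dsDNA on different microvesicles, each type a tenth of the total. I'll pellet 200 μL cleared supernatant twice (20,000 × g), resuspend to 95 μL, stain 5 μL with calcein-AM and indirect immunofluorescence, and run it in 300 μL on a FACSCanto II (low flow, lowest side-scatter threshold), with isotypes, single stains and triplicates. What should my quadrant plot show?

A cytometer assigns all the light collected during one brief window to one event. Microvesicles are much smaller than the beam, so in a concentrated sample several can pass together, including ones too small to trigger on side scatter. Markers on separate vesicles would then appear to be on the same one.

Whether that happens depends on dilution. Your 5 μL aliquot represents about 10.5 μL of supernatant, diluted nearly 30-fold, or the output of roughly 30,000 cells if the well held 200 μL. Assuming, very roughly, 10 to 100 recovered microvesicles per cell, you would have 10⁶ to 10⁷ per mL. At a low flow of about 10 μL/min, only around a picolitre of sample passes during a window of several microseconds. About 0.1 to 1% of events would then include a second vesicle, and only one such pair in fifty would combine your two types. Even ten times more vesicles would produce few false double positives.

Your calcein-positive events should therefore show two separate single-positive populations, one for galectin 3-binding protein and one for dsDNA, with the double-positive quadrant close to the background set by your isotypes and single stains. Expect about 10% in each single-positive quadrant and 80% double negative, with the exact shares depending on how many of each type are large and bright enough for the Canto to detect.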